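A complementation test is meant to show that returning a gene repairs a mutant. With Pseudomonas syringae in bean leaves, a mutant given the gene on a plasmid can still lose to wild type at an early harvest, yet draw level later. Altered gene dosage may explain the wait.

Now take a hospital laboratory looking for resistant bacteria around an antibiotic disk. The zone can be empty after one night and hold colonies at 40 hours, because survivors may be slow to become visible. In both places, the customary stopping time turns "not yet" into "never".

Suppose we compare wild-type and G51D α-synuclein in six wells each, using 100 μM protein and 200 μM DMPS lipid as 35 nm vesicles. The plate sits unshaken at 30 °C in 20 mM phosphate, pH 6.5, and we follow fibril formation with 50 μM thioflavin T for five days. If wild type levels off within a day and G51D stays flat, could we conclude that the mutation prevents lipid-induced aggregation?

Five days seems generous only because wild type is quick, and anything still in its lag looks just like something incapable. Our flat trace corresponds to the empty zone, and day five to the early harvest. We would be reporting a delay as a loss of ability. There is one difference, though. You can put an agar plate back in the incubator and simply count again, whereas our detector must be prepared for what comes late.

And what comes late is something no analogy could tell you. For unknown reasons, G51D can lie flat for about 200 hours, then become at least fifty times brighter than wild type by 400, reversing the ranking. So record for at least 400 hours and program 600. Set the gain with the wild-type plateau below 1% of the range, and keep spare wells for circular dichroism and electron microscopy at 200, 400 and 600 hours, since structure can change under a steady signal.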